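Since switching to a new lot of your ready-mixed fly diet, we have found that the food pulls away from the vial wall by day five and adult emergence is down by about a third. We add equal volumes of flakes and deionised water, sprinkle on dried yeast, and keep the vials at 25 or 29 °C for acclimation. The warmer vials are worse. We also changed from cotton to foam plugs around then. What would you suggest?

The food is most likely drying out, since it shrinks faster in the warmer vials, and foam plugs can lose more moisture than tight cotton. I'd address these in order:

1. Reduce evaporation. Return to cotton or use denser, snug foam, and keep humidity at 60 to 70%. An open tray of water helps, as does moving vials away from the fan.
2. Add more water. Lots can differ in how they pack and absorb, so try 10 to 20% extra, weighing the flakes for consistency. The food should be soft and moist with no standing liquid.
3. Check the warm incubator with a logger. Even a small overshoot above 29 °C can reduce fertility and survival in D. melanogaster, although that wouldn't explain losses at 25 °C.

To separate plug from diet, compare cotton and foam with usual and extra water at 29 °C, using five vials each and about 50 eggs per vial. Include the old lot if any remains. Weigh the vials at setup and on day five. Greater loss under foam implicates the plugs, while similar loss with shrinkage cured by extra water points to the mix.

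Meanwhile, rescue current cultures with a few drops of water down the gap, but avoid using those flies for acclimation comparisons. If emergence stays low on moist food, send us the lot number and your results so we can investigate the batch.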